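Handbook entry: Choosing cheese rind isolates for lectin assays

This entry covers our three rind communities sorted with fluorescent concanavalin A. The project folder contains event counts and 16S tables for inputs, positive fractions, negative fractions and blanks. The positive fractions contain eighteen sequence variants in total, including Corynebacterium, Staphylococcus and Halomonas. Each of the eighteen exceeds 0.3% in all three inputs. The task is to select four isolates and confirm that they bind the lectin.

Use the ordinary enrichment ranking for these samples.

1. Check what an input filter would remove. When a taxon recurs in positive fractions but is undetected in the inputs, filtering can discard a real binder, and it needs a separate culture test whatever its usual habitat. Here all eighteen variants are measured in every input, so there is no separate list to make.

2. Apply the usual filter of detection in all three inputs and abundance above 0.1% in at least two. This keeps unstable denominators out of the calculation. All eighteen pass.

3. Calculate f × p / u for each variant in each rind. Here f is the proportion of events that were lectin-positive, p is relative abundance in the positive fraction, and u is relative abundance in the input. The result estimates the probability that a cell of that variant was bound.

4. Rank by the mean across rinds, and plot the scores against input abundance. A strong trend would suggest that abundance is influencing the ranking and should be investigated. Inspect the blanks as usual, because reagent DNA can inflate counts.

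5. Obtain isolates matching the four leading variants. Match by sequence, since members of a genus can carry different glycans. Where a variant fits several species, test each, as only one may bind.

6. Stain the cultures at the sorting concentration and across a titration, then read them by flow cytometry. Include unstained cells to measure autofluorescence, and an antibody-only tube if a detection antibody is used.

7. Repeat with methyl α-D-mannopyranoside as the competing sugar. Count staining that cannot be blocked as nonspecific, because brightness alone does not demonstrate glycan recognition.

8. Record the strain, medium and growth phase with each result. Surface glycans vary with all three, so a negative culture does not rule out binding on the rind.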